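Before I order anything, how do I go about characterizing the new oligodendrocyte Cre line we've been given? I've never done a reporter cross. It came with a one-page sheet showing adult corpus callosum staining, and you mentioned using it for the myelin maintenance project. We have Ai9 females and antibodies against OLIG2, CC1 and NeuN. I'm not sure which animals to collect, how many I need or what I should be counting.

Cross two Cre males to your Ai9 females, and first ask whether the line is CreER, which needs tamoxifen and uninduced controls.

- Collect three or four Cre-positive animals per age, from two litters and both sexes, plus a Cre-negative control. Use P7, P21 and eight weeks.
- Perfuse with 4% PFA and cut 30 µm cryosections. tdTomato needs no antibody.
- Count a few hundred cells per region per mouse in corpus callosum, cortex and spinal cord.
- Score the percentage of CC1/OLIG2 double-positive cells that are red (efficiency), and of red cells that are OLIG2-positive (specificity) or NeuN-positive (neuronal labeling).

Check sciatic nerve for Schwann cell labeling too. Widespread red pups suggest recombination was germline or very early. If this Cre is constitutive and active during myelination, studying maintenance will need an inducible driver such as Plp1-CreERT.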